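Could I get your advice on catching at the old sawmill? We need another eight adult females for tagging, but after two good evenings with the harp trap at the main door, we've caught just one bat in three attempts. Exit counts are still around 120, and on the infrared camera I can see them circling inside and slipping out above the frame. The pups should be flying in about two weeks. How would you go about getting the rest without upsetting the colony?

They've learned the trap and found a way round it, so I'd rest the site for five to seven nights, then change the setup. Steady counts suggest the colony is coping, but circling delays feeding for nursing mothers.

- Use your footage to find the exact route, then raise the trap to cover it and close the side gaps with sheeting on the night only. Check that the lines are taut.
- If they leave through a narrow gap, a padded hand net or cone trap held just below it often works better.
- Alternatively, put the trap or a fine mist net on their commuting route, 20 to 50 m out, where vegetation funnels them. This disturbs the roost least and is my fallback if the door fails again.

Set up quietly before dusk on a warm, dry evening, and aim for four bats on each of two well-spaced nights. Remove everything once you have them, or after about 30 minutes if they're circling again. Release nursing females within an hour, and let any carrying pups go immediately.

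Do an exit count the following evening, and stop if it falls markedly. Aim to finish before the pups fly. If you're still short, waiting until they fly well is safer, provided postlactating females suit your question.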